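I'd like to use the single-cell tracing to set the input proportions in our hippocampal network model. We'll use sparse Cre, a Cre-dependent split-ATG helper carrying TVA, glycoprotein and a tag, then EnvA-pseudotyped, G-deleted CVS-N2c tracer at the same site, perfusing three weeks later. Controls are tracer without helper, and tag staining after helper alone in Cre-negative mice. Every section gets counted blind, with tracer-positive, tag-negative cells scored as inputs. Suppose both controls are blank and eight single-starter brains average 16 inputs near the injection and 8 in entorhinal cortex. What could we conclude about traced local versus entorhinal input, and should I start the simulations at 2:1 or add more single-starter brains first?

Eight brains averaging 16 local and 8 entorhinal cells would give 128 and 64 cells, a labelled ratio of 2:1. Reading that as an input ratio requires every tracer-positive, tag-negative cell to have received virus from the starter.

That assumption is strong in entorhinal cortex, which is far from the injection, but weaker where both viruses were deposited. Very little TVA is needed for EnvA-mediated entry, potentially much less than tag staining can detect. A Cre-negative cell with trace expression could therefore take up tracer directly and be scored as an input. The split-ATG design should reduce such leak, but does not demonstrate its absence in this preparation at this dose.

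Neither control settles the matter. Tracer without helper excludes appreciable TVA-independent infection, but contains no TVA to leak. Helper alone in Cre-negative mice excludes visible tag expression, but never challenges those cells with tracer. Both could be blank while direct infection still occurred. Blind counting of every section removes observer and sampling bias, yet cannot distinguish the two routes of entry.

The size of the risk matters because there is only one starter per brain. Eight directly infected cells, negligible in a bulk tracing experiment, would turn a true 1:1 ratio into the observed 2:1. More single-starter brains would merely estimate the same biased figure more precisely. As it stands, the result would support about eight traced entorhinal inputs per starter, with sixteen as an upper estimate of traced local inputs.

Before fixing the ratio or adding starter brains, give several Cre-negative mice both helper and tracer, with the same batches, doses, timing and counting. If they are essentially blank, start the simulations at 2:1, understood as a ratio of traced cells rather than of synaptic strengths. If they contain a few local cells, subtract that background and carry its uncertainty into the model. If the background is a substantial share of sixteen, lower the helper dose until it disappears and repeat the tracing.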